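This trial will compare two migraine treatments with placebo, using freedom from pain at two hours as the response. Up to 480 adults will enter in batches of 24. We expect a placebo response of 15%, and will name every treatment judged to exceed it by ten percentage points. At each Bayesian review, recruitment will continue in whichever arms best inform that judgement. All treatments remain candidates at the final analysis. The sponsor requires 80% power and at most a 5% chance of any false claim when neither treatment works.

A treatment can stop recruiting while it looks good and still be declared effective. Its early luck may thus go uncorrected, which is the suspected reason that dropping by expected loss inflates familywise error. Fixing the total and the final rule does not prevent this, so calibration will proceed in order.

We will first confirm that a single analysis of 480 patients meets both targets with type I error to spare, revising the size or margin otherwise. We will then simulate dropping at that total with every response rate at 15%. The first stage will be lengthened in steps of 24 until familywise error is at most 5%. No arm may close before that point.

Next we will check power, retaining each stage's best decision and expected gain in the probability of deciding correctly under both scenarios. With the first stage locked, we will replay these trials, stopping when the gain is at most a candidate threshold, and adopt the largest threshold satisfying both targets. Validation will use 5,000 fresh trials per scenario, alongside a design retaining all arms.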